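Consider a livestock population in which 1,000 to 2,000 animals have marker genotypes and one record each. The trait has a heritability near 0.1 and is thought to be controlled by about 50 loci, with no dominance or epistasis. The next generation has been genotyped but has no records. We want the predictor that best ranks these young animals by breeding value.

Write each record as y = μ + Σxⱼaⱼ + e, where xⱼ counts alleles at QTL j. Additivity seems to recommend GBLUP, but that model also gives every marker the same prior variance.

Locus j contributes variance 2pⱼ(1−pⱼ)aⱼ². With normal effects and U-shaped frequencies, these contributions are very unequal, so a handful of the 50 loci carry much of the signal. GBLUP gains almost nothing from this, whereas trees can split repeatedly on markers near those loci. This probably explains why a tuned random forest can win modestly, and scarce, noisy records favour its advantage.

Now divide the same variance among more loci. The trees lose their targets while GBLUP's accuracy barely changes, so expect the lead to vanish by about 100 QTL.

That boundary rests on one simulation design. To locate yours, simulate 50, 100 and 5,000 QTL, tune on a separate replicate, and fit both models to about 20 shared replicates. In a later generation, calculate d = r(forest, true value) − r(GBLUP, true value), and report its mean with standard error SD(d)/√n for n replicates.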